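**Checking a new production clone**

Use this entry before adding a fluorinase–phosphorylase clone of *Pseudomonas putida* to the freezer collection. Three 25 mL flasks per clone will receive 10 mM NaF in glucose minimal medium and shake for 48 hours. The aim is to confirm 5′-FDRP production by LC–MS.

1. Withdraw 2 mL before dosing and at 2, 24, and 48 hours to follow accumulation.
2. Spin at 5000 × g for 10 minutes and **keep the supernatant**, which holds most of the 5′-FDRP. Fluoride harms membranes, and seepage from harmed cells presumably contributes.
3. Extract the pellet for comparison. Expect almost nothing there, even from a good clone.
4. Run both fractions against standards extending below 1 µM, because the product is dilute.
5. Bank clones whose medium gains product over time, even when their extracts look empty.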